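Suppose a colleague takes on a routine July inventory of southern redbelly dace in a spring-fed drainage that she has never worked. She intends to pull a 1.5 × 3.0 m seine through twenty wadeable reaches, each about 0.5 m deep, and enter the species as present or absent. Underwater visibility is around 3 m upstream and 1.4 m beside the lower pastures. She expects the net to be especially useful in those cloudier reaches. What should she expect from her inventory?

She should expect some of her absences to be reaches that hold dace. At summer baseflow in this kind of stream, a snorkeler typically detects these fish two to three times as often as a seine of that size. Changing the survey method is the most valuable revision she can make.

Her confidence about the pasture reaches is also misplaced. Cloudier water reduces detection by the seine as well as by eye, so the fair comparison is between the two methods in that same water. Snorkeling may still lead at visibilities down to roughly 1 m, but there is little evidence near that limit.

I would have her take a horizontal Secchi reading at each reach and snorkel whenever it is above 1 m. She should cover 100–200 m between 0800 and 1800 hours, working upstream through all wadeable habitat at about 2 m per minute. Since the drainage is new to her, she should also seine some reaches, particularly beside the pastures. If the net wins there, or finds dace that snorkeling misses, she should keep it in the protocol.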